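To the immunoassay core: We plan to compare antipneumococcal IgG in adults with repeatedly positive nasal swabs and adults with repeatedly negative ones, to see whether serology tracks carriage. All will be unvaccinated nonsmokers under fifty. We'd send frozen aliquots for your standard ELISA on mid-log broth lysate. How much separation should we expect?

Vaccine antibodies would be the obvious complication, but your volunteers will have none.

Our standard assay does sample the organism in just one condition, and your volunteers meet it in another. Since cells make different components in different conditions, part of a response can be invisible. Carriers host biofilm-like communities, while our lysate comes from suspended cells. Expect weakish signals and possibly too much overlap, which could make serology seem useless. We can't predict the size of the separation, particularly as swab-negative adults will have carried before.

Carriage antibodies give stronger signals on biofilm lysate, probably because its proteins differ, though the human evidence is thin. Please order both coatings. We'll verify that our strain forms good biofilms, since the gain depends on that, and prepare 24-hour biofilm and mid-log lysates identically. Each will go on at 2 µg/mL, with sera titrated around 1:1,000. You'll receive both readings, and should compare your groups on each before deciding that they don't differ.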